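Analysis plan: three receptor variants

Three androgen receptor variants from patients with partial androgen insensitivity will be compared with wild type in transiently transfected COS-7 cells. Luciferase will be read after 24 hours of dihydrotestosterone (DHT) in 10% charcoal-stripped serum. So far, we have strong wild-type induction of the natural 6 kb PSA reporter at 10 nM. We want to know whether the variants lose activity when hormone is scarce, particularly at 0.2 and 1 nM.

A quick PSA comparison at these doses could declare every variant normal simply because wild type is also uninduced. Despite DHT's tight binding, this promoter may give no induction near 0.1 nM and only one- to twofold at 1 nM. Scaling down from 10 nM can overpredict the response tenfold or more.

1. We will make a reporter with two hormone response elements and a TATA box our main low-dose readout, since it can respond well at 1 nM. Expect only modest induction at 0.2 nM.
2. Before testing variants, we will pilot both reporters with wild type in vehicle and at 0.1, 0.2, 1, 2, 3, 5, 10, 30 and 100 nM. Results elsewhere are mixed, so the analyst must check that the promoter difference holds here. Vehicle signals will also be compared, because high background compresses induction.
3. We will fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is DHT concentration and n is unconstrained. A baseline-subtracted rise exceeding tenfold across a tenfold dose step rules out a slope of one. Without a plateau, EC50 will be reported as undetermined.
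4. Flat low-dose PSA readings will be provisionally attributed to the promoter if both its 10 nM control and the parallel tandem reporter respond. They will not count as evidence of normal variant function.
5. In at least three independent experiments, we will normalize signals to receptor protein and express them relative to vehicle-treated wild type, retaining basal differences. We will calculate 100 × (variant / wild type − 1) in vehicle and at every responsive dose, since a deficit can become a gain as hormone rises.
6. Important variants will be confirmed on PSA within its responsive range, because effects occasionally reverse between promoters.

We will not assume that the measured thresholds apply to endogenous genes or patient tissues.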